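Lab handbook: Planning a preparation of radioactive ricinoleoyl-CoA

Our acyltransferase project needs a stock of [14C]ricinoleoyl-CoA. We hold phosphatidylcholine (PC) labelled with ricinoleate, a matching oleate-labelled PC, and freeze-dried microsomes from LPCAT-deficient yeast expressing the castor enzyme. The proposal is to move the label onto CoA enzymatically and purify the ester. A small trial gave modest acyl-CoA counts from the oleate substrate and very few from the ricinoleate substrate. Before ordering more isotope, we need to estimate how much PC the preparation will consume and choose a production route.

Do not scale up from the trial counts. Transfer may be brisk while almost no ester survives, because yeast thioesterases hydrolyse ricinoleoyl-CoA about five times faster than oleoyl-CoA in the absence of BSA. Adding BSA protects essentially only oleoyl-CoA, and unlabelled acyl-CoA does not stop the loss.

1. Incubate a little of each acyl-CoA with empty-vector microsomes at the working BSA concentration. This shows how much product can survive.
2. Deliver 9 nmol labelled PC to microsomes containing about 40 µg protein. Add 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Allow one hour at 30 °C.
3. Include an empty-vector tube and a tube with dithionitrobenzoic acid (DTNB) in excess over free thiols. DTNB scavenges CoA, so it should leave only traces of both products unless a phospholipase is responsible. Omitting CoA is inadequate, since thioesterases regenerate it from oleoyl-CoA.
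4. Extract with acetic acid and chloroform/methanol. Save both phases and the denatured BSA, which holds most of the acyl-CoA.
5. Separate the chloroform phase by thin-layer chromatography and count each free fatty acid. This step matters most, because nearly all the released ricinoleate is here.
6. Wash the aqueous phase and protein three times with chloroform to remove stray lipid. Saponify, acidify, extract, separate and count to measure surviving ester.
7. Calculate transfer for each group as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity. This describes the enzyme, but direct preparative yield must come from surviving acyl-CoA alone. Expect only traces of the ricinoleoyl ester.
8. Plan to recover the free acid and attach CoA separately, chemically or with an acyl-CoA synthetase. Pilot that conversion, then base the isotope order on the acid recovered per nmol of PC multiplied by the conversion yield.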